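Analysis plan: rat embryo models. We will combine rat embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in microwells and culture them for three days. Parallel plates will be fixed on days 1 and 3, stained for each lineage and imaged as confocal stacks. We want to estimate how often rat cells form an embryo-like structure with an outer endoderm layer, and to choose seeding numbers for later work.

The primary outcome will be the fraction of day 3 structures with one ES compartment touching one TS compartment inside a XEN monolayer. Coat completeness will be secondary, since a coat may contain ES alone. With mouse cells, excess XEN can enclose the ES cluster and shut TS out. Results differ between labs, and mouse doses are not established for rat, so we will check for the effect directly.

Our starting mixture will borrow the mouse numbers of five XEN, five to six ES and about fourteen TS cells per microwell. A parallel arm will receive ten XEN cells, with ES and TS unchanged. In each of three repeats, we will score about 100 structures per arm on both days for TS exclusion, complete coats and correct form. Any difference will show an effect of dose without identifying its cause.

If exclusion is consistently higher at ten, we will adopt five, trying intermediate doses if day 3 coats are incomplete. Otherwise, we will keep five unless ten consistently gives more correct structures.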